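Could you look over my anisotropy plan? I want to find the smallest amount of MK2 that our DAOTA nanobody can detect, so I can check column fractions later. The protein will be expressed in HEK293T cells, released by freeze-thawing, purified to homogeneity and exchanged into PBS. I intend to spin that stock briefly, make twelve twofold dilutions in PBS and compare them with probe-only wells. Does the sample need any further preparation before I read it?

Go ahead with the titration as planned. Extra preparation matters when a control probe reads higher in spun crude lysate than in buffer, as happens with DAOTA nanobodies in HEK293T freeze-thaw extracts. There, a warm nuclease incubation before spinning lowers the background. Your MK2 will be purified and in PBS, where it gives specific signals without nuclease.

Keep probe concentration and temperature constant, let binding equilibrate, and read replicate probe-only blanks. Convert their mean plus three standard deviations to a concentration using your curve, and report that as the limit in buffer.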